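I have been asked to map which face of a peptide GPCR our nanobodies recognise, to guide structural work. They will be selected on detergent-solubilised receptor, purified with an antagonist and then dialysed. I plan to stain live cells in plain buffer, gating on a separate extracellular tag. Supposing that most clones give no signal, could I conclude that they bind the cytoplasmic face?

Poor surface expression is the obvious worry, but the tag gate takes care of it. What bothers me is that the target has an extra component during preparation and none during the test. An interaction propped up by something else can fade without it. Disordered protein fragments offer a comparison: after denaturing purification, a weak binding motif can lose much of its grip, possibly because the local structure that positioned it is gone.

My prop could be the antagonist, perhaps lingering despite dialysis. I would then put extracellular binders on the wrong side of the membrane.

So no, I couldn't conclude that. Clones selected this way may recognise the outer face on cells only with a particular ligand bound, often the purification one. I'll test each with vehicle, that exact antagonist, an agonist and two unlike antagonists. I'll preincubate at 10 µM and maintain saturation, typically 5 µM, through washing and reading. Only clones that remain negative will go on to permeabilized cells, and until then I'll list them as unassigned.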